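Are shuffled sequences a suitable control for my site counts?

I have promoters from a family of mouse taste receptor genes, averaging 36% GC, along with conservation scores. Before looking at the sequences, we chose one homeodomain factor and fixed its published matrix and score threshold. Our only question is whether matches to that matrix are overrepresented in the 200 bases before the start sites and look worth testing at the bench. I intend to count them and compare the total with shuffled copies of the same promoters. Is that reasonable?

Yes, use the shuffles as planned.

A composition-matched reference can cause trouble during de novo discovery. There, a short AT-rich motif with modest enrichment has to stand out among all possible motifs, and an AT-rich background can keep it from ever being reported. The remedy in that setting is to search with both local and genome-wide promoter backgrounds and pool what they find.

You fixed a single matrix in advance, so there is no discovery stage at which it could be lost. You are testing a candidate, and that is exactly when composition should be controlled. Comparing with ordinary mouse promoters could make your matrix look enriched simply because your DNA contains more A and T.

I would proceed as follows.

1. Drop recently duplicated genes, so that copies of one promoter do not count as independent evidence.
2. Scan the 200-base windows at your chosen threshold, and call the total k.
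3. Generate 10,000 shuffled sets that preserve each sequence's dinucleotide counts, and scan them in the same way. Divide k by the mean shuffled count to get the enrichment. The p-value is the fraction of sets with at least k matches.
4. Count the matches in the next 200 bases upstream, and call that total m. Test for a proximal excess with a one-sided binomial test, using k + m trials and probability 0.5.
5. Use a one-sided rank-sum test to ask whether bases within matches have higher conservation scores than the remaining promoter bases.
6. Plot matches by distance from the start site, since a narrow peak or a GC gradient can mislead the window comparison.

With only one matrix, you need no correction for the number of motifs. Agreement among the three tests would make a good case for bench work, although related homeodomain proteins recognize similar sites, so the matches alone cannot tell you which one binds.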